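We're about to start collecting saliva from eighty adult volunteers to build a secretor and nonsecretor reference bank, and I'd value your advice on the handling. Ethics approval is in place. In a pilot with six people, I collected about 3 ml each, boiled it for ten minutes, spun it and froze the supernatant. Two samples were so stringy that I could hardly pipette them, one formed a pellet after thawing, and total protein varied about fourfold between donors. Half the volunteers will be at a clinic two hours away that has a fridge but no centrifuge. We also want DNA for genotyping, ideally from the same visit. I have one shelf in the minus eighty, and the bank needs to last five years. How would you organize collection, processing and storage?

I'd keep your boiling method, collect DNA separately, and process everything centrally. Your pilot sounds normal: stringiness comes from mucins, precipitates often form on thawing, and fourfold protein variation is unremarkable.

1. Collect 5 ml of passive drool on ice, in the morning, after an hour without food, smoking or toothbrushing. Have donors rinse with water ten minutes beforehand, and record collection duration and volume.

2. Then collect DNA in a stabilizing saliva kit, which travels at room temperature. Cheek swabs are a cheaper alternative if you only need PCR.

3. Refrigerate clinic samples immediately and transport them on cold packs the same day. Aim to boil within six hours, with similar delays at both sites, because bacterial enzymes degrade blood group substances. If transport must wait overnight, boil at the clinic and spin on arrival.

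4. Heat in a boiling water bath for ten minutes, cool, and spin at about 10,000 g for ten minutes at 4°C. If you might want native proteins later, freeze 1 ml unboiled first.

5. Handle stringy samples with wide-bore or positive displacement tips, or dilute them with an equal volume of saline and record it. Avoid filtering or harder spins, which can lose antigen-bearing mucins.

6. Freeze six 0.5 ml aliquots per donor in gasketed cryovials. That fills six 81-place boxes and should last five years at minus eighty. Keep one aliquot each in another freezer if possible, and store extracted DNA at minus twenty.

7. Thaw once, mix well and spin briefly. Compare donors by titer per volume, since total protein tracks antigen poorly.

Type by hemagglutination inhibition or ELISA for A, B, H and Lewis antigens, and confirm with FUT2 variants appropriate to your donors' ancestry. Expect only about sixteen nonsecretors in a European cohort, so arrange permission to recall them. Before starting, split a few samples to compare immediate and delayed boiling, and check the antigen titer in supernatant and pellet.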